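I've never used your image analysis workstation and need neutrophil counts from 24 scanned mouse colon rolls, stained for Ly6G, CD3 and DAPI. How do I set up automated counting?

I'd use QuPath, which is free and handles whole scans well. Ask the facility to confirm it's installed, and allow half a day for setup. You'll need to exclude epithelium, because distal colonocytes also express Ly6G, even in healthy mice, and thresholds can't reliably separate them from neutrophils.

1. Create a project from the original scans, set the image type to fluorescence, and check the pixel size and channel names. Mask the filenames to blind yourself.

2. Choose three or four rolls, from healthy to most inflamed, for tuning the settings. Check healthy distal epithelium to see whether your stain labels it.

3. Outline the tissue with a pixel thresholder on smoothed DAPI, then remove folds, luminal debris, lymphoid follicles, muscle and epithelium, leaving lamina propria and submucosa. Compare matching distances from the anus.

4. Run Cell detection on DAPI in a small region. Start with a 0.5 µm pixel size, sigma of 1.5 µm, nuclear area of 10 to 200 µm² and cell expansion of 2 µm. Adjust the threshold, and raise sigma if lobed nuclei split into several cells.

5. Create single measurement classifiers for mean Ly6G and CD3, using a negative control to set thresholds if you have one. Combine them and count Ly6G-positive, CD3-negative cells. Inspect double positives, which are often neutrophils touching T cells.

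6. Compare with hand counts in about ten fields, confirming ring-shaped or lobed nuclei. Agreement within 10 to 15% is a reasonable target, provided the error is similar across groups. Healthy distal colon should score near zero.

7. Create a script from the Workflow tab, keeping only detection and classification so your edited outlines survive. Outline the remaining rolls, then choose Run for project.

8. Check each overlay, export the annotation measurements, and report neutrophils per mm of muscularis mucosae, since oedema inflates area, with one value per mouse. Score neutrophils within epithelium and crypt abscesses manually.

If you have spare sections, validate with neutrophil elastase, EpCAM and DAPI.

If crowded nuclei merge, try the StarDist extension. Where neutrophils form inseparable sheets, Ly6G-positive area fraction outside epithelium is more reliable than counts. HALO or Visiopharm would also work if the facility has a licence and an established routine.

Copy the scans to the local drive first, since network access can be slow, and time one whole roll before booking the batch run.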